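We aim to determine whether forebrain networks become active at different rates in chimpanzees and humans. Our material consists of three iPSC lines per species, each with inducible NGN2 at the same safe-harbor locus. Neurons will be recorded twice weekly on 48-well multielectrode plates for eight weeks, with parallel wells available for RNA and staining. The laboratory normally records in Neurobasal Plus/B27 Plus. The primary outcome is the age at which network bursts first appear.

The natural first choice would be to induce NGN2 and plate both species directly in the recording medium. However, Plus drives newly induced human neurons toward posterior fates, even when they have been patterned, and spike data will not expose this. An apparent species difference could then reflect regional identity.

All lines will therefore receive LDN193189 (500 nM), PD0325901 (1 µM) and IWP2 (1 µM) for six days, followed by a wash and two days of doxycycline (2 µg/mL). The essential step is to plate in standard Neurobasal with B27 lacking vitamin A and withhold Plus until day seven.

At day 14, we will look for FOXG1 and TBR1 in a large majority of cells, with low HOXA1 and PRPH. Burst onset will be compared only among passing batches, with the cell line as the unit of replication.

Support for this timing comes from a few human lines, and it may not transfer to chimpanzee cells. We will check the same markers in parallel wells that receive Plus at plating, after a week or never.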